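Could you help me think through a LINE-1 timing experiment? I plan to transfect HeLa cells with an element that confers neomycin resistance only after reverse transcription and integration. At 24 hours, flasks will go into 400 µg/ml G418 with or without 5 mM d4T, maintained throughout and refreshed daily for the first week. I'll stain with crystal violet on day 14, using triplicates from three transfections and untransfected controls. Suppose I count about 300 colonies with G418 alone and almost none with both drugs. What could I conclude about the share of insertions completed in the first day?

My first thought is that almost no colonies against 300 means almost nothing integrated by 24 hours. If that proved wrong, what would my controls have missed? Untransfected cells die in G418 anyway, and the G418-only flasks never see d4T. Nothing shows that a cell with a finished insertion can form a colony in both drugs.

That makes me look at the dose. Roughly 50 µM d4T is enough to suppress L1 strongly, and 5 mM is a hundred times that. At millimolar levels for two weeks, I would expect this chain terminator to impair mitochondrial and nuclear DNA synthesis and severely limit HeLa growth. Early insertions would then vanish from the count, giving this result whether their share was 1% or 80%.

So I could conclude nothing about the first-day share, because toxicity alone probably explains the empty flasks. I would check whether 5 mM was meant to be 50 µM, then repeat near that dose. I would confirm that already neomycin-resistant HeLa cells form colonies normally in both drugs, and that d4T given from transfection abolishes new colonies. The ratio would then estimate the share of recoverable insertions completed by about 24 hours.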